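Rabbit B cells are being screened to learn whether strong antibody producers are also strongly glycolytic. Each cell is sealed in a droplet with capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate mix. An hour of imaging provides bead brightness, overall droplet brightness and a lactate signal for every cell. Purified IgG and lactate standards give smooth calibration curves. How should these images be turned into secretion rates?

Start with what produces the signal. Background-corrected droplet intensity is I(t) = kNf(t), where k is an optical constant, N is the amount of probe and f is the fraction still fluorescent. Secretion moves probe onto beads, and sealing fixes N, but nothing fixes f. Bead brightness also scales with f, so the bead-to-droplet ratio can hide dye destruction even as the measurement becomes unreliable.

Live cells and lactate mix together can lower f, apparently by oxidation. Standards contain no cells and cannot reveal this. The evidence is limited to mouse B cells with this dye and one kit, so rabbit cells need testing.

Because k and N cancel when a droplet is compared with itself, the destroyed share follows directly:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Each possible contribution to that loss calls for a control.

1. Encapsulate live cells, including the most activated, with beads and probe alone. This gives baseline loss and reference secretion.
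2. Run the same cells with complete mix. Neighboring empty droplets show photobleaching.
3. Run cell-free complete mix with added lactate to isolate the kit reaction.
4. Repeat step 2 with about 10 mM N-acetylcysteine, both as a 30-minute pretreatment and in the droplets. This tests oxidation, but is only diagnostic because it may alter the cells and lactate chemistry.

Image every ten minutes throughout. Flag losses above the median plus three standard deviations of occupied, kit-free droplets. Rule out tracking and stitching errors, and check that the scavenger restores the baseline flagged fraction.

Report that fraction for each condition, with those cells' IgG marked unmeasurable rather than zero. Only then calculate secretion. Since exclusion tends to remove high lactate producers, the remainder may be unrepresentative. Compare its secretor frequency and rates with the kit-free run, and use that run for population IgG if many droplets fade.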